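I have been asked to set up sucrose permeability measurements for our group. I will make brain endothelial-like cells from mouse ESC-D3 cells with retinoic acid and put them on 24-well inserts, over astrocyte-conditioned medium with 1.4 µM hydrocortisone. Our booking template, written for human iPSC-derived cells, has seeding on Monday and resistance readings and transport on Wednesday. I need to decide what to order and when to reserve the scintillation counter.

Wednesday is only 48 hours after seeding, and these are mouse ES-derived cells. They need about a week to tighten. Even on Thursday their resistance will be under half the eventual plateau of roughly 400 Ω·cm², so the template would have me measuring sucrose through an unfinished barrier. Nobody knows the reason for the lag, but I can plan around it.

I need enough medium for daily changes, and enough all-trans retinoic acid to supply 10 µM both during endothelial differentiation and on the inserts. Leaving it out would cost me about three quarters of the resistance. I will also order collagen IV and fibronectin, to coat at 80 and 20 µg/mL respectively, since laminin-511 gives only about half as much resistance. Seeding will take 1 × 10⁶ cells/cm².

Low readings in the first few days will not make me bin the plate. I will accept inserts that have levelled off at 300 Ω·cm² or more after subtracting a coated blank. Days 5–10 are workable, and I am reserving the counter for the following Monday, day 7.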